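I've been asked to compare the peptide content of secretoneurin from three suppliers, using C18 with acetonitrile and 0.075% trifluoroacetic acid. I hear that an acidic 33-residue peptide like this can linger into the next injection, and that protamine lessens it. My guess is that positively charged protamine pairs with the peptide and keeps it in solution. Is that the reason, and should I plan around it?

Ion pairing is possible, but it hasn't been demonstrated. Protamine might instead occupy surfaces where the peptide sticks. I can't base the design on either idea.

The reported behavior does deserve planning: carry-over at higher concentrations, plainer when protamine is scarce, and still there with a gradient ending at 98% acetonitrile. My lots will be concentrated and protamine-free. If I simply trust a harder gradient, I could credit one supplier with another's peptide.

I'll start unspiked, in case protamine coats the system. The order will be a clean blank, the top standard, water, then 75 µg/mL protamine alone. When both blanks are clean, I'll repeat with that much protamine in the standard.

If visible carry-over becomes negligible or the standard's area rises, and I have clear vials and resolved peaks, I'll spike all standards and lots and verify recovery in one lot. If not, I'll try needle washes, which may be just as good. Either way, each supplier's material goes on only after a clean blank.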